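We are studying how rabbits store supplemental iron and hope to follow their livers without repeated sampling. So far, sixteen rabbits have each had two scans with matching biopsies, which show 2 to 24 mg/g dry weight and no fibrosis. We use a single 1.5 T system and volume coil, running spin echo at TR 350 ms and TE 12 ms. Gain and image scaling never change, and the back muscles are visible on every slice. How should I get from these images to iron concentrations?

A quick calibration on the liver-to-muscle ratio could give you needlessly imprecise concentrations. That ratio is meant to cancel differences in scanner scaling, and your fixed setup leaves few to cancel. Meanwhile, every fluctuation in muscle passes into the iron estimate. The penalty is most likely at short TR with iron under roughly 34 mg/g, which describes your rabbits. Make undivided liver signal your primary measure.

1. Pick a central slice and outline about 10 × 10 mm of uniform liver, avoiding vessels and artifacts. Its mean intensity is S. Record a matching paraspinal muscle region on that slice for comparison.
2. Fit ln(iron) = a + b × S, for example by Passing–Bablok regression. Take the logarithm of iron only. Expect a negative b, because iron darkens the liver, and convert new readings with iron = exp(a + b × S).
3. Repeat the fit with liver/muscle in place of S, and compare residual scatter across the range you intend to use. As each rabbit appears twice, use a mixed model with rabbit as a random effect and residual variance that changes with signal. Retain the muscle reference only if it reduces error. Rank correlation cannot settle this, because two measures can order the livers identically yet differ in precision.
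4. Withhold both examinations of one rabbit, refit, and predict its iron. Do this for every rabbit and plot the percentage differences from biopsy.
5. Scan a phantom at each session to detect drift. S has arbitrary units, so a different gain, coil, image scaling or scanner breaks the calibration. You would then need a reference or relaxometry.

This advice rests on limited minipig evidence, and the direction of the effect is more trustworthy than its size. Steps 3 and 4 will tell you whether it holds in rabbits.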